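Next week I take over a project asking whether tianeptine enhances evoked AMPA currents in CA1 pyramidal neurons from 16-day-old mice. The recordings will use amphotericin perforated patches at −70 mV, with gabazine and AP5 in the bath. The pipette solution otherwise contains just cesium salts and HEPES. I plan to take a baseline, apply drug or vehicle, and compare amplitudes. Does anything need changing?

In ruptured whole-cell recordings from these neurons, I'd add 100 µM spermine, because omitting it lets AMPA currents rise and can mask tianeptine's effect. These patches are perforated, though, so the cells retain their native polyamines and need no supplement.

As usual, I'll monitor access resistance and exclude cells that rupture. Reports of enhancement vary between labs, and my drug-versus-vehicle comparison in gabazine will check whether it occurs in our slices. I'll keep the pipette solution and proceed as planned.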